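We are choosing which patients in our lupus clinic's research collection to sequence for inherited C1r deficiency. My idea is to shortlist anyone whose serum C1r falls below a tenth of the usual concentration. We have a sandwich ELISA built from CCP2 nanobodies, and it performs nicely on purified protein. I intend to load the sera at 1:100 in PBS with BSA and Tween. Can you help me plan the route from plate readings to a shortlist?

A shortlist from that plate could label people with normal C1r as deficient. Their protein circulates with C1q and C1s as C1, an assembly that probably shields CCP2 from your nanobodies. Success with purified protein does not test this, and a hundredfold dilution in plain buffer cannot be relied on to release it.

First, remove the calcium that holds C1 together by supplementing your PBS, 0.5% BSA and 0.05% Tween-20 with 5 mM EDTA. Use this for the initial 1:100 step, subsequent dilutions and calibrators, then allow two hours of capture at 37 °C.

Next, validate before classifying anyone, because accurate quantification with this treatment is not established. Assay healthy serum and purified C1r with and without chelator, expecting only the serum to rise. Require agreement across dilutions and no further rise with more EDTA. C1r-depleted serum and purified C1s should sit near blank, since cross-reactivity could disguise a true deficiency.

Finally, derive your cutoff from healthy sera processed identically, and repeat low samples before sending them for sequencing.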